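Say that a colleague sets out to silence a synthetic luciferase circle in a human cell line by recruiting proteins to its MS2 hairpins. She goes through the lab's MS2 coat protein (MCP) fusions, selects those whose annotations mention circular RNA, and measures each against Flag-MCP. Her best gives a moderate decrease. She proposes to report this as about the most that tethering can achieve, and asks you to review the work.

Her selection is too narrow to support that conclusion. Annotations would steer her away from CNOT7 and DCP1A, known for work on tails and caps, yet tethering either suppresses a synthetic circle's luciferase by better than 90% in cultured human cells. CNOT7 does not even need its catalytic activity to repress.

She should run both alongside her current best and YTHDF2, on her circle with and without hairpins, and normalize to Flag-MCP. She should then report and use whichever fusion represses most strongly in a way that requires the hairpins.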